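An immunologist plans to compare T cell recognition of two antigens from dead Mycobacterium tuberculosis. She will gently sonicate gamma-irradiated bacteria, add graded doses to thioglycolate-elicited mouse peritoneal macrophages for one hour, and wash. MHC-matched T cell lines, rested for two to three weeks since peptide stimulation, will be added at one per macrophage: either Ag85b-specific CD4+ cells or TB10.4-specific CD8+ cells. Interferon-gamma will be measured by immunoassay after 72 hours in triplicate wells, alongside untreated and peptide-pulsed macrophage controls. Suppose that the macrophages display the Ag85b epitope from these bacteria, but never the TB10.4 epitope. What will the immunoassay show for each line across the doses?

The immunoassay measures accumulated interferon-gamma regardless of what triggered it, so I need to ask whether anything besides epitope recognition could produce it. The macrophages themselves should contribute very little.

My main concern is that mycobacterial material stimulates innate receptors, and interleukins 12 and 18 together can make previously activated T cells secrete interferon-gamma without antigen. That could give the CD8 line a dose response that neither untreated nor peptide-pulsed macrophages would expose as false. However, it would require substantial amounts of both cytokines. Dead bacteria lack active ESX-1 secretion and are poor triggers of the inflammasome processing that releases mature interleukin 18. Exposure lasts only an hour before washing, and T cells rested for two to three weeks are less responsive to cytokines than fresh effectors. I would allow for a slight rise at the highest dose, but not enough to resemble real recognition.

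Could the true CD4 signal be hidden instead? Prolonged exposure to mycobacterial lipoproteins can reduce class II presentation, but this develops over many hours, while the T cells are present as the first complexes reach the surface. Since the Ag85b epitope is displayed, suppression might flatten the top of the curve but should not erase it.

I therefore expect the Ag85b-specific CD4 line to produce interferon-gamma that rises with bacterial dose, possibly reaching a plateau. The TB10.4-specific CD8 line should stay at or near the untreated background across the doses. Both lines should respond strongly to macrophages pulsed with their own peptide, showing that the CD8 cells are functional and can recognise these macrophages when the epitope is supplied.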